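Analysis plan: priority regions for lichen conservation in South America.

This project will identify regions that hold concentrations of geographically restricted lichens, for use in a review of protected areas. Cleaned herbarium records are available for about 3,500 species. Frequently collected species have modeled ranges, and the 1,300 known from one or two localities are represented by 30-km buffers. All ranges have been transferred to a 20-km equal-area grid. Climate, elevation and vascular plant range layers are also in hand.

More than a third of these species have a range area set by our buffer radius. Many probably occur far beyond their buffers, yet the conventional inverse-area weight would count a single-locality lichen (2,827 km²) 35 times as heavily as one occupying 100,000 km². Places that lichenologists happened to visit would become priorities. A minimum area of two buffers would still leave an 18-fold difference, so the correction must reach the range sizes these species could really have.

1. We will retain all species and weight each by w = 1/(A + c), where A is range area. The initial c will be 60,000 km², roughly twenty buffer areas, which reduces that difference to 2.5-fold.

2. Weights will be summed per cell, and the highest-scoring 10% of land will be designated as centers.

3. Maps will be produced for c = 0, 5,000, 15,000, 30,000, 60,000 and 120,000 km². The spacing is deliberately wide, because several small constants can agree by sharing the same artifacts.

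4. We will adopt the smallest c at which buffer-sized patches around collecting sites largely disappear while small, well-documented centers remain. The initial value rests on visual judgment and has not been validated against true ranges, so this inspection is essential. Our continental analysis may need less. Excessive damping gives all narrow species nearly equal weights and moves the result toward plain richness. Centers sensitive to c will be listed.

5. The adopted map will be compared with smoothed record density. A random forest, tuned by spatial cross-validation, will predict log rarity from record density, climate, elevation, biogeographic realm where it varies, and vascular plant rarity. We will then predict with density at its maximum everywhere and redraw the centers. Substantial area may drop out even after damping and will be flagged. Newly predicted centers will be recommended for surveys.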